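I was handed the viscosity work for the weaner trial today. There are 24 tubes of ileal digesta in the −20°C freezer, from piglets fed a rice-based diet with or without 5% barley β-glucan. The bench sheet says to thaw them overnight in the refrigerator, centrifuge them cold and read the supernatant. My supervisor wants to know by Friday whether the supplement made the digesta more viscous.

Keeping everything cold sounds careful, but I could get a false negative that way. Frozen β-glucan probably aggregates and stays undissolved through a gentle thaw, so both groups might read nearly like water.

I'll spin at 12,000 × g for 10 minutes and keep half of each supernatant unheated. The other half gets 80°C for 10 minutes, sealed, followed by mixing and cooling. I'll read both at 20°C and 129 s⁻¹, and I need a cone that can cope with over a hundredfold increase.

I must heat the controls as well, or I'd credit the supplement with a rough doubling that happens anyway. My effect is heated supplemented minus heated control, tested with a gamma model and log link.

Could spinning discard the aggregates? I don't know, so I'll first try heating some whole digesta before centrifugation, remembering that this might extract previously undissolved polymer. Then I'll stick to one order.

Friday's report will show both readings. Without fresh measurements, I can claim recoverable thickening capacity, but I can't say what the viscosity was inside the piglets.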